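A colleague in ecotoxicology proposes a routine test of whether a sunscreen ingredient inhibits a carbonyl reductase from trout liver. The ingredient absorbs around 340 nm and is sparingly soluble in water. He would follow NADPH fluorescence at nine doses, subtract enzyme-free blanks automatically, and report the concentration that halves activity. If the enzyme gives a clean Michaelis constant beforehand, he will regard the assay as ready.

My review is that he needs one more plate. A Michaelis constant says nothing about wells containing inhibitor. The enzyme AKR1C3 yields one with etiocholanolone, yet in indomethacin titrations some blanks lose fluorescence faster than the reactions, and no half-inhibitory concentration can be fitted. We cannot assume the trout assay behaves alike, but if it does, his software will report background drift as changes in activity. His compound's absorbance and poor solubility warrant a look even if turnover is fast.

He should record replicate raw traces, with and without enzyme, at zero, middle and top doses and his working substrate concentration. If the blanks match in brightness, and their drift and scatter are minor beside the uninhibited rate, his plan stands. If the compound merely lowers brightness by a steady amount, the first thing to try is calibrating NADPH at each dose, confirmed by product measurements in a few wells. If drift in the blanks buries the reaction, he should quantify the alcohol product chromatographically and build his curve from that.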